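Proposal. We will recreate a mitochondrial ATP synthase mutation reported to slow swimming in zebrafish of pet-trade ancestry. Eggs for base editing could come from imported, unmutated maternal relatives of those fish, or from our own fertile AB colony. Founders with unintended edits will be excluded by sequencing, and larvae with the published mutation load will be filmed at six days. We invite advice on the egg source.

Review. Stray editing is the customary objection, but the sequencing screen deals with it.

My concern is that an effect seen in one maternal lineage is assumed to carry over to another. A mutation may do harm only in the company of a natural variant elsewhere on the same molecule. Since that variant need have no effect alone, a donor's good health is no guide.

The eggs will determine all such variants here. AB larvae might swim normally despite a perfect edit, and be reported as a failure to replicate. Nobody knows whether this fish allele behaves so, but fly CoI T300I does: it is heat-lethal with CoIII leucine 109, and rescued by the more usual proline.

I recommend the imported relatives. The applicants should compare the full mitochondrial coding region of the actual egg donors with the original mutant's before predicting any deficit. They should propagate the matching mtDNA through females, use AB fish only as fathers, and breed unedited controls from the same mothers in parallel. A small swimming pilot should precede the main filming.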